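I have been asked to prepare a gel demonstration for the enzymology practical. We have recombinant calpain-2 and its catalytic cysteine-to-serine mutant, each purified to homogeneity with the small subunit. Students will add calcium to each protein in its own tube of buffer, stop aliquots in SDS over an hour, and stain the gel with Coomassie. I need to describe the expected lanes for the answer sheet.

Could anything cut the mutant? In cells it could, because disabling an active site leaves the protein open to other proteases. That is one reason a splice variant in an unfamiliar cell type can give similar wild-type and mutant lanes. But these tubes hold pure protein, so calpain is the only protease present, and its calcium-triggered autolysis is well established.

I will write the usual answer. The wild type's large subunit fades as fragments appear, while the mutant stays essentially intact. Students can compare each lane with time zero and read the difference as self-cleavage.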